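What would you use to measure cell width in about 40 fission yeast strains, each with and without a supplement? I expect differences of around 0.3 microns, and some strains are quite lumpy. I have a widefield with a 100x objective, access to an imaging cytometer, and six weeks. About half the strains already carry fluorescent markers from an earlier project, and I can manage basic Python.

I'd use the widefield at 100x, with label-free images and automated segmentation in Python. With a typical camera, 0.3 microns is four or five pixels, which is comfortably measurable across a population. The imaging cytometer is faster, but its coarser pixels make lumpy outlines harder to trust, and 80 conditions is manageable on the microscope.

Use phase contrast or brightfield for every strain, so that all are outlined the same way. Grow cells at the same temperature to an OD600 of about 0.2 to 0.5, and image them live in glass-bottom wells coated with soybean lectin, which avoids squashing them. Take a short z-stack at 0.3 micron steps and choose the plane by a fixed rule, because focus shifts the apparent edge. Aim for 100 to 200 cells per condition on each of three days, with each strain's two conditions side by side and wild type in every session.

Check which markers your strains carry, since tagged polarity proteins can themselves alter width. Lifeact changes actin dynamics and can partly correct a mutant's shape, which may leave the supplement little to rescue. This won't apply to every strain, so use unmarked versions where you have them, and in week one compare marked and unmarked versions of a mutant, each with and without supplement, starting with any Lifeact strains. If the marker shifts the baseline or response, cross it out, and confirm negatives in unmarked cells.

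Segment with Cellpose, correcting a few dozen images and retraining if it struggles with the odd shapes. Then use scikit-image's medial_axis with the distance transform, prune side branches and trim the tips. Twice the distance to the edge gives the local width. Report each cell's median width, plus its maximum and variation to capture lumpiness. Avoid fitted ellipses, which misread bent or bulging cells. Record length too, and use the culture as your replicate when testing the supplement's effect.

Spend the rest of week one on wild type, your lumpiest strain and a known wide mutant such as rga4Δ, if you have one. Wild type should be roughly 3.5 to 4 microns, and repeat days should agree to about 0.1. That leaves three weeks for imaging and two for analysis and repeats.

If the outlines are unreliable, add far-red fluorescent dextran to the medium and segment the dark cells against it.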